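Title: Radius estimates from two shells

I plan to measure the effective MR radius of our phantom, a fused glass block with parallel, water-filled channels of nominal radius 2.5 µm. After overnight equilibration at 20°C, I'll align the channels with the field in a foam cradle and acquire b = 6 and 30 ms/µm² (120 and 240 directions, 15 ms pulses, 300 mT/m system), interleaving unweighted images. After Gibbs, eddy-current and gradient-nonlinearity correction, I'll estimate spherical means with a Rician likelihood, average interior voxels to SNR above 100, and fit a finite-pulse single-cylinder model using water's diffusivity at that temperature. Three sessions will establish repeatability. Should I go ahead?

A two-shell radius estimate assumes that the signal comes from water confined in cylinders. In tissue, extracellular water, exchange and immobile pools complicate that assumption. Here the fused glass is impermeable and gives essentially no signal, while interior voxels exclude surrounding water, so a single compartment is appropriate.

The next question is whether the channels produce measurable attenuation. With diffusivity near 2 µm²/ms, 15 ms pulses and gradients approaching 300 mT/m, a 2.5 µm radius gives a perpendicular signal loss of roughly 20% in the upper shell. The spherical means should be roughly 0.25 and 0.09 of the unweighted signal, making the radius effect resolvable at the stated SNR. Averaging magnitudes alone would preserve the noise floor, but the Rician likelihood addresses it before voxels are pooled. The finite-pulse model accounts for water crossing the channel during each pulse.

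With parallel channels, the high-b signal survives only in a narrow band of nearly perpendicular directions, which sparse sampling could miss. At the upper shell, b times the diffusivity is about 60, so the signal halves when the gradient tilts about 6 degrees from perpendicular. The band is therefore roughly 12 degrees wide and holds about a tenth of the 240 directions, which should be adequate. Susceptibility differences between glass and water create little internal gradient in long channels aligned with the field. Slight warming also matters little, since the fitted radius depends on only about the fourth root of diffusivity.

Could three sessions agree and still give the wrong radius? They could if a second pool of restricted water, such as glial cells in tissue, survived the strong weighting and biased every scan alike. This block contains only solid glass and water in channels, so there is no such pool. Any spread in channel size will weight the estimate toward larger channels, which is part of what an effective MR radius means. The measurement should go ahead as planned.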